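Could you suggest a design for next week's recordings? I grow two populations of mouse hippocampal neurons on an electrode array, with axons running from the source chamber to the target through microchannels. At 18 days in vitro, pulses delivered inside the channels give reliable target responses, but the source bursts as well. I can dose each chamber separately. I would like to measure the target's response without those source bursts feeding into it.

Add CPP and CNQX, 50 µM each, to the source, and keep the target's medium about 2 mm higher. Blocking glutamate receptors stops source bursts while leaving axons excitable. Avoid tetrodotoxin, which can erase most of the evoked response despite counterflow, probably by seeping onto the stimulated axons. Normal spontaneous firing in the target will not rule that out.

Wait 20 minutes, stimulate again, and compare with your predrug recording. Evidence across devices is thin, so confirm that source responses disappear and target responses survive in yours.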